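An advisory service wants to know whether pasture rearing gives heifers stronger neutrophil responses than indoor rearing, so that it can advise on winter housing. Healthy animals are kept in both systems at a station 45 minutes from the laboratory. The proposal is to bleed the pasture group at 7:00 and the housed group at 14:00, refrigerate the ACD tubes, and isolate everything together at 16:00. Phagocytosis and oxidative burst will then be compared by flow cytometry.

A quick comparison could wrongly conclude that pasture weakens oxidative burst, because it sets nine-hour-old blood against two-hour-old blood.

1. Write each reading as y = a + g(t), where a is the fresh value and g(t) is the change after t hours of storage. The observed group difference is then the true difference plus g(9) − g(2).

2. Consider the size of that extra term. Neutrophils enter apoptosis even in cold ACD or EDTA. About nine in ten remain viable through three hours and about eight in ten at six, when burst is already reduced. By twelve hours, a third or more are apoptotic. Equally long delays would still leave both groups damaged, so t must be short.

3. Require isolation to start within 180 minutes of the first bleed. The bleeding window is 180 minus packing, travel, handover and a margin. Here, 180 − 10 − 45 − 10 − 25 gives 90 minutes, enough for fifteen heifers at six minutes each. Book a driver for every batch.

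4. Make the remaining storage terms cancel. Phagocytosis can shift even within three hours, so alternate animals from both groups, keep timing relative to feeding constant, and record each delay.

5. Measure viability with a granulocyte marker, annexin V and propidium iodide, excluding only debris by scatter. Divide double-negative neutrophils by all neutrophils. Dye exclusion alone misses early apoptosis.

6. Fix and report the medium's glucose, which raises burst and might mask an impairment. Consider running both 0 and 7.2 mM.

7. Verify the schedule, since three hours is a working limit with little evidence behind it. Process paired tubes immediately and at the longest delay, and count the individual preparations reaching 80% viability.

Finally, plot both outcomes against delay before basing housing advice on the group difference.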